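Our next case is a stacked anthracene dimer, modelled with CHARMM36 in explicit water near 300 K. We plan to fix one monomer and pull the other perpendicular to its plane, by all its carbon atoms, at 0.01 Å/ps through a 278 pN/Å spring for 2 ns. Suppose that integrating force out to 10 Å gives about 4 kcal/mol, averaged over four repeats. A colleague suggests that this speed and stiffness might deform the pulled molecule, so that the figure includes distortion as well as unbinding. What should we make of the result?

The force integral records all work done through the spring, including unbinding, solvent drag and any strain still stored at the endpoint. Each contribution can be sized separately.

Spending 4 kcal/mol over roughly 3 Å implies about 90 pN, with peaks perhaps twice that. Shared among fourteen carbons, this is roughly 7–13 pN each. Bonds, with stiffnesses of tens of thousands of pN/Å, barely respond. Out-of-plane bending is softer, but even a deflection of 0.1–0.2 Å at peak force stores only about 0.1–0.3 kcal/mol, comparable to ordinary thermal flexing. The spring's stiffness does not itself impose a large load, since it stretches only enough to balance the resistance. Moreover, molecular bending relaxes within picoseconds, whereas each ångström of travel takes 100 ps. Elastic strain is therefore returned as the contact releases. To contribute even 1 kcal/mol, the molecule would have to remain visibly bent after separation, with almost no force holding it so.

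Drag would give a signal even if there were no binding at all. A rough diffusion coefficient of 1–2 × 10⁻⁹ m²/s implies 2–4 pN at this speed of 1 m/s, or about 0.3–0.6 kcal/mol over 10 Å. An unbound molecule would show that small, steadily rising work, while a bound one gives an early rise followed by a near plateau. Slow entry of water between the rings may add a little dissipation, but friction is unlikely to explain most of the total.

The 4 kcal/mol is thus a reasonable estimate of the unbinding work along this path in this model, probably slightly above the reversible value, and distortion contributes negligibly. It can be reported as such without changing the speed or spring. Comparison with a standard binding free energy would additionally require restraint and standard-state corrections.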